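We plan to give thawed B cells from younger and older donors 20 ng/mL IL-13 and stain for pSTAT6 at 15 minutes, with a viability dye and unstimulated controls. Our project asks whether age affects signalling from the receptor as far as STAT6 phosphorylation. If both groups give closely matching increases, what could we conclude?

An early marker can flatter a system whenever it stands for something harder to achieve. Cells may admit the small dye ethidium, for example, without opening the large membrane pore that it is meant to report. In B cells, a truncated IL-13Rα1 that varies between donors preserves pSTAT6 while weakening later gene induction, which is why functional rankings need an output such as next-day CD23.

That error requires further steps between the measurement and the claim. Your question stops at phosphorylation, exactly what you measure, so pSTAT6 is appropriate. Run the assay as planned, subtract each unstimulated control, and report that IL-13-induced STAT6 phosphorylation is similar between the groups at this dose and time.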